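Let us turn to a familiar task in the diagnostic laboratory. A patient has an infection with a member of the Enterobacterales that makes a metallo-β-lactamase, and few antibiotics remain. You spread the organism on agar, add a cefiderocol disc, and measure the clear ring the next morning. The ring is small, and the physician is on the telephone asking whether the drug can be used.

That ring reflects both the bacterium and the plate. Cefiderocol enters through iron transporters, so the agar probably influences what you see. In these organisms, zones can falsely suggest resistance even below the area of technical uncertainty, and sometimes most of them do. Tell the physician the result is pending. Confirm every resistant or uncertain zone by microdilution in iron-depleted broth, calling 2 mg/L or less susceptible under current breakpoints. Some isolates really are resistant. The evidence covers few disc and agar combinations, so compare both methods on your own isolates.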